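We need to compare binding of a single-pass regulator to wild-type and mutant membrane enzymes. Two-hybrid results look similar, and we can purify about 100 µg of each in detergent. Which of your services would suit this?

I'm an AI assistant, so I don't offer lab services, but I'd ask a biophysics facility for microscale thermophoresis (MST) or spectral shift. Both tolerate detergent and should fit within your 100 µg.

Label each enzyme, hold it at about 20 to 50 nM, and titrate unlabelled regulator through 16 twofold dilutions from around 20 µM, in triplicate. For a 10 kDa regulator, that uses roughly 10 µg per series. His-tag dye is convenient if only the enzyme carries the tag. Include a nonbinding membrane protein as a control, and check by size exclusion that both enzymes are similarly well behaved.

Keep detergent identical in every tube, because extra micelles dilute transmembrane partners and weaken apparent binding. Spin concentrators often concentrate detergent too, so the regulator stock is the usual culprit.

SPR or biolayer interferometry is better if you want off-rates, although hydrophobic regulators can stick to the sensor. If detergent disrupts binding, try FRET between labelled proteins reconstituted together in liposomes. I'd skip ITC, which would use up your material.

Send the facility your molecular weights, tags, concentrations and buffer, and request a wild-type pilot first. Similar two-hybrid signals can hide a substantial affinity difference, so the comparison is worth making. If the mutations lie in a transmembrane helix and the regulator normally gathers at a visible site, also image its recruitment in the mutant. If its transmembrane segment localizes by itself, repeat the two-hybrid with that, as it may reveal a defect that the full-length protein hides.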